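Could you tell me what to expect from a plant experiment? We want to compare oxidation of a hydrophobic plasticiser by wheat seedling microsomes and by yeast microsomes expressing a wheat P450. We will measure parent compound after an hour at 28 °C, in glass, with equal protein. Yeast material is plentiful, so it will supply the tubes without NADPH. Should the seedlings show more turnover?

They might appear to, but I couldn't interpret it. You would be measuring a loss in one material and its background in another. Anything peculiar to the first survives the subtraction and acquires the name of the reaction you wanted.

Materials chemists encounter this when they weigh a nanotube coating by burning it off. Coated tubes probably burn at temperatures that bare ones withstand, so a bare-tube blank leaves the coating overestimated.

If seedling incubations lose more plasticiser by non-metabolic routes, you will credit wheat with activity it lacks. If yeast incubations lose more, you may miss real activity. I can't predict which.

With tamoxifen, microsome preparations can differ in this loss by tens of percentage points despite glass and matched protein, and the reason is unknown. That is only grounds for suspicion in plants, but a borrowed control could account for your whole signal, so it won't support even a first approximation. Reserve half the seedling material for tubes without NADPH. Measure both preparations at zero and sixty minutes, and correct each with its own control. Share controls later only if recoveries prove equal.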